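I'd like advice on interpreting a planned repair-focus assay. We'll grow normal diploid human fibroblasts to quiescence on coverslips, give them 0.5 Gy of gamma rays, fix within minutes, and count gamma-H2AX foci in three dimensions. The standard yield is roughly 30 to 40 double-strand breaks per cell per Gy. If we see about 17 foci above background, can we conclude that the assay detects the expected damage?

You're judging a count against a stock figure, so I'd ask what that figure describes. Applied to unlike material, it projects the original material's response onto yours.

That can happen with RAD-51 in C. elegans. Yields from mammalian cells and crossovers predict about two breaks per Gy, but mid-pachytene nuclei may show only 0.7 extra foci per Gy after an hour. No explanation is established and laboratories' results conflict, so anyone dosing worms should check direct counts, starting near 30 Gy for 25 foci.

The error requires leaving the conditions where the figure holds, and you haven't left them. Your yield describes diploid mammalian cells before replication, and early gamma-H2AX foci in resting fibroblasts track breaks roughly one for one at low doses. Half a gray predicts 15 to 20, so 17 would support your conclusion. Read it in the usual way.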